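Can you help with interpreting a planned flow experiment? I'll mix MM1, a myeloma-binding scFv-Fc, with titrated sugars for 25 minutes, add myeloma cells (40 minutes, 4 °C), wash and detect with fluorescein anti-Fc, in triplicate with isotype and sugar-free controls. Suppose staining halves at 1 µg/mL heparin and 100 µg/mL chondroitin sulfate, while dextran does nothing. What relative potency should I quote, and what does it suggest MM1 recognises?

Your midpoints differ 100-fold by mass. Assuming chains of roughly 15 kDa for heparin and 20 to 50 kDa for chondroitin sulfate, they correspond to about 70 nM and 2 to 5 µM. MM1 at an assumed 1 to 10 µg/mL is roughly 10 to 100 nM, so heparin could be approaching simple titration of the antibody. That would understate its advantage without reversing the order.

Heparin could instead coat the cells and mask the target, but it would need to cover about half the sites at 1 µg/mL. Myeloma cells already carry abundant, negatively charged heparan sulfate on syndecan-1, so competition for MM1 in solution is much likelier. Treating cells with heparin and washing before staining would check for lasting masking.

Charge matters more, because dextran is neutral and heparin carries roughly 2.5 sulfates per disaccharide against chondroitin sulfate's one. The preference could therefore reflect sulfation density as much as a particular sequence.

Quote heparin as about 100-fold more potent by mass, giving both IC50s as assay-specific values and dextran as inactive up to your highest dose. This suggests that MM1 recognises a sulfated, heparin-like glycan, most likely cell-surface heparan sulfate. Loss of staining after heparinase, but not chondroitinase, would confirm it.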